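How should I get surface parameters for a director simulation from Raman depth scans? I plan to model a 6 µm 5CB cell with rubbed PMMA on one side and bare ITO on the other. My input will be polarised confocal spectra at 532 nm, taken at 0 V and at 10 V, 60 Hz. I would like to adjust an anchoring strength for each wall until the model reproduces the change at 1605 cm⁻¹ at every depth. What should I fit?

Most people would fit the raw off/on profile, but that turns an optical effect into anchoring parameters. Switching changes how much signal you collect. In your type of cell, the raw ratio is much higher at the PMMA than towards the ITO, and most of that contrast goes away with an internal reference.

Take S near 1605 cm⁻¹ and N at 625 cm⁻¹ from every spectrum, with the polarisation along the rubbing direction. Your fitting target at each depth is R = (S_off/N_off)/(S_on/N_on). Repeat the scans to get error bars.

The 625 cm⁻¹ band doesn't respond to rotating the polarisation in the cell plane. Whether it responds to tilt is unsettled, so list that among the model's assumptions.

Use only resolved positions inside the 5CB, measured through a 0.15 mm coverslip with a 25 µm pinhole. A flat profile doesn't establish equal anchoring, because your foci may share much of their material.

Fit separate wall strengths only if R varies beyond its error bars. Otherwise, report that these scans don't distinguish the walls.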